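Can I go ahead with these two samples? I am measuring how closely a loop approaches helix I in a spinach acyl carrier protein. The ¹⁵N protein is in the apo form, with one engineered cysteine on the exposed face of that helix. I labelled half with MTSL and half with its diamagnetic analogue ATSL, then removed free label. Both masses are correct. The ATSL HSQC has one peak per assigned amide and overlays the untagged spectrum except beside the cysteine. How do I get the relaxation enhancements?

Yes, use the ATSL sample as your reference.

The time to worry about ATSL is when it sits on the end of a flexible phosphopantetheine arm. There, a small change in cargo can restrict the arm and produce two long-lived states, probably by docking on the protein. Peaks then double despite a single mass, which is why arm-labelled samples are best referenced by reducing the MTSL itself with ascorbate. Your protein is apo, so it has no arm. The label is on an ordinary surface cysteine, and you can follow the standard route.

1. Put both samples in the same reductant-free buffer, and match their pH, concentration and temperature. Keep DTT and TCEP out, because they release either label.
2. Document the overlay you already have by calculating Δδ = √(0.5ΔδH² + 0.1ΔδN²) against the untagged protein. Single peaks, with changes confined to the labelling site, are what a good reference should give.
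3. Measure amide proton R₂ in both samples with identical settings. Try delays of about 0, 8, 16 and 24 ms, and shorten them if the signals fade too quickly.
4. Fit each peak to I(t) = I(0)exp(−R₂t), keeping the uncertainty of the fit.
5. Calculate Γ₂ = R₂(MTSL) − R₂(ATSL) for each residue, and combine the two uncertainties in quadrature. Amides far from the label should come out near zero.
6. List separately any peaks that vanish with MTSL. They indicate at least transient approach within roughly 10 Å, but they supply no rate or exact distance.

Then plot Γ₂ against residue number and look at your loop. Enhancements clearly above the errors mean that it comes near the label, although brief close visits can dominate the signal. Nothing you describe calls for a different reference.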